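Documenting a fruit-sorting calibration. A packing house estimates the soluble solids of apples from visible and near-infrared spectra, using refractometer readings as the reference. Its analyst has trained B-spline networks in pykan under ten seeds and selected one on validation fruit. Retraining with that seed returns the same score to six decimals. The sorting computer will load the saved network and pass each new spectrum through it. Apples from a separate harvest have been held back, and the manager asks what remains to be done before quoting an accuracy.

The checks a model needs depend on what will actually make the predictions. When a spline network is turned into a closed-form equation, pykan picks an elementary function for every edge and estimates its constants. That extra stage can give very different equations from identical runs, even while the network's score holds steady. Such equations call for repeated extraction and comparison with their parent network.

Here the sorter runs the saved network itself. Its splines are never replaced, so the reproducibility already observed belongs to the very model going into service, and ordinary validation is appropriate.

The analyst should freeze the selected checkpoint and its preprocessing, then predict the reserved harvest once. The report should give R², bias and root mean square error, √[Σ(predicted − measured)²/N], for the N apples. The validation spread over the ten seeds shows sensitivity to initialisation and belongs alongside these figures. After archiving the checkpoint and software version, and confirming that the sorting computer returns matching predictions, the analyst can quote the held-out accuracy.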